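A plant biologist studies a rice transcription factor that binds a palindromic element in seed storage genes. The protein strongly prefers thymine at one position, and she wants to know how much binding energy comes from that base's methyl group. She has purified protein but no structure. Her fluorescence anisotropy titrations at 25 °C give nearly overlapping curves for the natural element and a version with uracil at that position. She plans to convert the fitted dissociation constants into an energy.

A titration reports the free energy of whichever complex forms, through ΔG° = RT ln Kd. Let M be the methyl's contribution to the native complex. Removing it costs M, but if the complex then rearranges and recovers an amount A, the measurement gives

RT ln[Kd(U)/Kd(T)] = M − A.

Overlapping curves therefore fit either a negligible M or a substantial M canceled by A. Separating these possibilities requires a second estimate and a look at the complexes.

Cytosine and 5-methylcytosine also differ by one methyl in the equivalent place. If both bind in the native manner,

RT ln[Kd(C)/Kd(5-methyl-C)] ≈ M.

She should therefore make T:A, U:A, C:G and 5-methyl-C:G duplexes of about 60 base pairs, changing just one half-site. She measures all four affinities in replicate, by competition against the labeled reference if binding is weak, and compares both energies with their errors, taking RT as 0.59 kcal/mol.

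Rearrangement may also change nuclease cleavage. She labels one end of one strand and footprints the T, U and methyl-C duplexes with DNase I, without protein and at saturation. The free lanes, read first, reveal what the base itself changes. Further differences upon binding belong to the complex, and the unchanged half-site should be protected if the protein is present.

The interpretation follows from the equations. Rescue by methylcytosine with a normal footprint supports a positive M. An altered uracil footprint means that A cannot be assumed zero. Two negligible estimates, with specific binding and matching footprints, make a large M unlikely. If neither cytosine duplex binds specifically, the second equation loses its premise and settles nothing. Her present curves leave contact unresolved.

The term A is an inference from very limited evidence. DNase I can miss rearrangements and cannot say what they are, and M may include effects on DNA shape, so rescue does not prove touch.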